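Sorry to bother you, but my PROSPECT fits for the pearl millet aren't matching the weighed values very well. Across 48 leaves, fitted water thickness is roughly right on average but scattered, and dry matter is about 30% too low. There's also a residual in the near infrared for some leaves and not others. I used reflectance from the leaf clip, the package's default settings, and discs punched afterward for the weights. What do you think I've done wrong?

Probably nothing serious. My best bet is that you're fitting clip reflectance as though it were the integrating sphere reflectance PROSPECT simulates. Dry matter absorbs weakly and is masked by water, so even small mismatches bias it badly.

- Refit your existing spectra first, using only 1700 to 2400 nm for water and dry matter, with the structure parameter N free to vary. Default full-range fits often let dry matter compensate for near infrared errors. If bias remains, try PROCOSINE, which allows for surface reflection and leaf angle.

- Check the backing and placement. White backing returns transmitted light, while millet's thick midrib can tilt or lift the blade, which could explain why only some leaves show the residual. Rescan ten leaves over black, on and beside the midrib, reseating each time to see whether it comes and goes.

- Make the discs match the scans. Punch the scanned spot immediately, avoid the midrib, and weigh several discs together in a sealed, tared tube before drying at 65 °C to constant weight. Delays add scatter to water, and midrib inflates weighed dry matter.

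Plot both errors against the near infrared residual. If they track it, suspect the optics, and otherwise look at the discs. Should a consistent dry matter bias survive, calibrate against your 48 weighed leaves with cross-validation, or simply use the weights for that trait.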